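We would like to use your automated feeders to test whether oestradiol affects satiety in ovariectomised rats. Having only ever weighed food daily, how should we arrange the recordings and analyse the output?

I'd compare cyclic oestradiol with oil vehicle, recording continuously and making meal size the primary outcome. Oestradiol mainly makes rats eat smaller meals (satiation), so measuring only the pause afterwards (satiety) could miss its effect.

For the recordings:

- Start with about 10 to 12 rats per group, matched for weight, and refine that with a power calculation. Spread both treatments across cages and runs.
- Allow one to two weeks of recovery from surgery, then five to seven days of single housing with the feeders, including mock injections. Record three baseline days.
- Give 2 µg oestradiol benzoate subcutaneously in 0.1 ml sesame oil every fourth day, at a fixed time in the light phase, for three cycles. Expect the clearest effect on the second night after injection, which models oestrus.
- Keep the diet constant, preferably low in phytoestrogens. Weigh rats, check spillage and refill at the same time daily, comparing feeder totals with your usual hand weights.

For the analysis:

- Export the raw timestamped events. Define a meal as at least 0.2 g, ending after 10 minutes without eating, and check that conclusions hold at 5 and 20 minutes.
- Calculate intake, meal size, meal number and the interval from the end of one meal to the start of the next, separately for light and dark.
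- Use a mixed model with treatment, cycle day and their interaction, and rat as a random effect. Plot one point per rat.
- To test satiety, model intervals against estimated gut fullness, treatment and their interaction, expecting a weaker relationship in the dark. Avoid relying on minutes per gram, which ignores leftover food and tends to rise simply because meals get smaller.
- Starting from zero after a long pause, calculate fullness after each meal as max(0, √(previous fullness) − k × preceding interval/2)² + grams eaten. Choose one k that best predicts held-out control intervals, and recheck at 0.5 and 1.5 times it. Oestradiol may slow emptying, so measure that before claiming greater sensitivity to fullness.

Silastic implants are a good alternative if you want steady exposure with less handling, and a sham-operated group helps if you need to show restoration to normal. Controls will gain weight faster, so report body weight alongside intake, and weigh the uteri at the end to confirm that replacement worked.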